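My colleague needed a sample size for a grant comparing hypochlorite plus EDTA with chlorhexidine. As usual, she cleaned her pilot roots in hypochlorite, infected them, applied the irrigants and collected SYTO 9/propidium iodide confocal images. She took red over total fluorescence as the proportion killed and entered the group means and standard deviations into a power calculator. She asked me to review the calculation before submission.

This sample size may rest on a false effect size. Hypochlorite, especially alongside EDTA, can turn dentin red without any bacteria, fading with depth like real disinfection. Her cleaning step exposed both groups, and treatment may further exaggerate killing in the hypochlorite arm.

She should repeat the pilot with hypochlorite-free preparation. Because published support is limited, she should also image uninfected roots given each full regimen, matching settings and locations. She can then recalculate using only bacterial signal within tubules, provided that scoring leaves those controls essentially negative. Otherwise, she should power the study on culture counts.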